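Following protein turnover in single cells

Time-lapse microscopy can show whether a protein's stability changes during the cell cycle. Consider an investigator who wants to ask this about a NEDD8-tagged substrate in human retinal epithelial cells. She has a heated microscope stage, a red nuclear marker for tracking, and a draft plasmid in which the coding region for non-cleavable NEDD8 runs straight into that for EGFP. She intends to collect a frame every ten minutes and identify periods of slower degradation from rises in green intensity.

The plasmid needs a spacer of about eight residues between the two domains. Without one, N-terminal NEDD8 leaves GFP almost nonfluorescent in mammalian cells, possibly by disturbing folding or chromophore maturation. A trace can then stay flat while protein builds up, and its faint signal may largely represent cleaved GFP. A spacer can restore the signal while leaving degradation fast.

Because darkness and rapid turnover look alike under the microscope, calibration requires forced accumulation. Cultures receive vehicle or 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. They are imaged and then lysed for an unsaturated GFP blot.

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity).

A known fluorescent, destabilized GFP, imaged identically and run on the same membrane, provides the benchmark. A severalfold shortfall calls for another spacer. The remedy has been established only narrowly, so this calibration belongs in the epithelial cells themselves. Before filming begins, a cycloheximide chase read by blot should confirm that the new fusion is still short-lived.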